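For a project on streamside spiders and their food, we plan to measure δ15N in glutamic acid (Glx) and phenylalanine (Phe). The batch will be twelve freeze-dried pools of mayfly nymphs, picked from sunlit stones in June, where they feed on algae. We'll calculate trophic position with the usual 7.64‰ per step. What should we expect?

Expect about 2, for the following reasons. A fixed increment per step is only trustworthy in animals like those used to set it. Any consumer that adds less gets credited with only part of a level. Spiders are such a case: they appear to widen the Glx−Phe gap by just 1.9‰, so they score about 0.75 too low unless their step has its own term.

Your tubes, however, will hold mayflies. Grazing insects fractionate in the ordinary way, whatever might later have eaten them.

Use TP = 1 + (δ15N_Glx − δ15N_Phe − 3.4)/7.64, where 3.4‰ is the gap in algae. A strict grazer should show a gap near 11‰. Nymphs that also swallow small animals can score higher, so report the positions as calculated.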